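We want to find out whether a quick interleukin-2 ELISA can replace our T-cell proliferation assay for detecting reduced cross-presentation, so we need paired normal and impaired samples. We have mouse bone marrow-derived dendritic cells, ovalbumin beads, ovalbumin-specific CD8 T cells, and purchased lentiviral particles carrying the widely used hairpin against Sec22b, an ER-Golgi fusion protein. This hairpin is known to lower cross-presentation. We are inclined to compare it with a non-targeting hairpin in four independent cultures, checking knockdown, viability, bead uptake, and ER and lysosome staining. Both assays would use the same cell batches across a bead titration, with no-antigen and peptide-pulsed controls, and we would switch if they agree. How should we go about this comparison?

The Sec22b hairpin may silence other transcripts that the non-targeting hairpin leaves alone, so some or all of the impairment could be off target. That would matter if we were claiming that Sec22b controls cross-presentation. Here we only need cells that cross-present less, and the hairpin is known to provide them. Whichever transcript is responsible, both assays receive the same impaired cells, so a rescue construct or second hairpin would not change our decision.

Lentiviral transduction can itself activate dendritic cells, but both groups undergo it. Knockdown might also kill cells or reduce phagocytosis, leaving us with a cruder defect than we intended. Our viability and bead uptake measurements would reveal that, and the organelle staining would show gross disruption.

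A more relevant possibility is that disturbing ER-Golgi traffic lowers surface MHC class I, costimulatory molecules or cytokine secretion. Interleukin-2 output and proliferation might respond differently to such changes, muddying the comparison. Peptide pulsing bypasses antigen uptake and processing while still requiring the dendritic cell to stimulate the T cell, so those controls should show a general loss of stimulatory capacity in either readout. The interleukin-2 itself comes mainly from the T cells, which carry no hairpin, and the no-antigen wells establish the background.

Finally, the two readouts have different ranges. Proliferation can plateau at high antigen doses, while interleukin-2 can be undetectable at low doses or be consumed by dividing cells. At a single dose, that could produce misleading agreement or disagreement. Across our bead titration, we will see where each assay separates normal from impaired cells, and any shortfall in the ELISA is exactly what we want to learn. Sharing cell batches removes culture variation from each comparison, and four independent cultures show whether the pattern repeats.

None of these concerns is likely to mislead us with this design. We should run the comparison as planned and switch to the ELISA if the assays agree.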